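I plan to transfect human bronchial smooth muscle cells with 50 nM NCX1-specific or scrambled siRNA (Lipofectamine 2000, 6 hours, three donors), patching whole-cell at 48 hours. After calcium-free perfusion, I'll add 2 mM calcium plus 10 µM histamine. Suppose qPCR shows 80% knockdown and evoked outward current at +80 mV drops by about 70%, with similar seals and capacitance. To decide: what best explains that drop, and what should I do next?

I'll start with the direction of the current. NCX1 exchanges three sodium ions for one calcium ion, so at +80 mV, with external calcium restored and sodium available inside, it should bring calcium in and carry net charge out. Losing the exchanger should reduce that current, and a 70% drop fits an 80% fall in message.

What else differs between the groups? Lipid exposure, RNA dose, donors and solutions are matched, and similar seals and capacitance argue against leak or cell size. The siRNA sequence does differ, so scrambled RNA can't cancel an off-target effect on STIM1 or store-operated channels. Orai current is inwardly rectifying and contributes very little at +80 mV, although losing store-operated cation entry could reduce the sodium loading that drives reverse exchange. To explain most of the drop, though, this sequence would have to suppress that particular pathway strongly by chance. That is much less likely than an effect of the knockdown I've actually measured.

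I also wonder whether background currents really cancel. Calcium entering through NCX1 could open potassium or chloride channels, and those currents would shrink along with it. Their share could be appreciable, depending on my pipette buffering and blockers, so I wouldn't equate the whole lost current with exchanger charge movement. It would still depend on NCX1.

My best explanation is therefore reduced reverse-mode NCX1 activity. Next I'd confirm protein loss and repeat with a second, non-overlapping siRNA, or rescue with resistant NCX1. I'd record with potassium and chloride channels blocked and test whether removing internal sodium suppresses the current, limiting sodium entry from the bath as well. A sodium-dependent current that falls with both siRNAs would establish the assignment, and I could then ask how histamine drives it.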